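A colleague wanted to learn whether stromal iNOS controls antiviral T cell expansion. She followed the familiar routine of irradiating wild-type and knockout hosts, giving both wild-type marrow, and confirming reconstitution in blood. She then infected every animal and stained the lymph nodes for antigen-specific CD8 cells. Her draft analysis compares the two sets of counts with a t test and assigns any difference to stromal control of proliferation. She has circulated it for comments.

Show that each kind of chimera enlarges its nodes relative to its own uninfected controls before comparing specific cells, and run unirradiated mice alongside.

Inflamed nodes ordinarily trap lymphocytes from the circulation, including the precursors that start the response. Irradiated iNOS-deficient hosts can lose this ability. Their specific counts may then fall below wild type even when intact knockouts respond more strongly, inviting the opposite conclusion about the gene. Neither good reconstitution nor normal swelling in intact knockouts excludes this, and a design in which everyone is infected cannot measure it.

I suggest the following repeat.

1. Keep both chimeras and add intact animals of each genotype. Ideally, put knockout marrow into both hosts too. The knockout-into-knockout group reveals whether transplantation itself changes the phenotype.
2. Leave part of every group uninfected.
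3. Use a pilot to choose a harvest before effectors depart, and examine blood and spleen later.
4. Take an identical set of nodes from each mouse. Record total cellularity, bystander lymphocytes, and specific cells as both number and percentage.
5. Divide each group's infected geometric mean cellularity by its uninfected geometric mean, then do likewise for bystanders. Estimate the group-by-infection interaction on log counts, with confidence intervals.
6. Proceed to expansion only if these ratios are comparable. A rise in knockout hosts resembling that in intact knockouts points to suppression by radioresistant cells, which are not exclusively stromal.

Should a ratio sit near one while controls swell, the draft must say that the stromal contribution is unresolved. Equal specific counts could conceal opposing effects, and percentages cannot undo unequal priming. She could turn to conditional deletion in unirradiated mice, or culture each stromal genotype with fixed numbers of T cells and dendritic cells, accepting that culture may overstate suppression.

The evidence behind this concern is slight, and impaired vasodilation is only a proposed cause. Her own uninfected controls will show whether it applies.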